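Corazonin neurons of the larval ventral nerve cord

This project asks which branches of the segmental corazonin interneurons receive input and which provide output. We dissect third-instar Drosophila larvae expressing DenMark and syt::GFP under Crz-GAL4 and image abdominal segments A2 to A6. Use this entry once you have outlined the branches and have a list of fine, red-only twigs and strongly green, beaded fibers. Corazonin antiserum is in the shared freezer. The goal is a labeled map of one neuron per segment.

Mark the red-only twigs "synaptic output unresolved" for now. The green beads may be stores of corazonin, because syt::GFP can travel mainly with dense-core vesicles. However bright they are, the twigs could still release a classical transmitter from clear vesicles.

1. Generate single-cell clones with a membrane reporter, since fibers from adjacent segments can overlap and look like one mixed process.
2. Cross the driver to nsyb::GFP, and stain both GFP genotypes for corazonin. Compare matching regions against DenMark. This is the decisive comparison: if syt::GFP mirrors corazonin while nsyb::GFP extends into the twigs, the original negative was unreliable.
3. Give each branch separate entries for input, synaptic output and peptide release, since these can coexist. DenMark with nsyb::GFP but no corazonin suggests the first two, and all four labels suggest all three. Corazonin-rich beads lacking DenMark suggest peptide release, which need not be synaptic. DenMark with neither vesicle reporter supports input. Disregard dim, smooth signal in the primary neurite as probable transport.
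4. Take disputed twigs to serial-section immunogold electron microscopy, because fluorescence only suggests a synapse. Accept clear-vesicle clusters or a dense bar across from a postsynaptic thickening, even without a T-bar. An active-zone reporter can help select regions, although it needs validating here.
5. If the antiserum fails on sections, express another peptide that has a reliable antibody. Verify that its native fibers are distinguishable, or you may score the wrong cell. For exocytosis profiles, give cords 30 minutes in 0.4% tannic acid before fixation.
6. Section between the beads too, or you could miss a sizable minority of synapses. Expect to undercount in twigs with little peptide to label.

Support for this reporter behavior comes only from CCAP neurons and rests on staining patterns. Corazonin cells may prove well polarized, which steps 2 and 4 will test.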